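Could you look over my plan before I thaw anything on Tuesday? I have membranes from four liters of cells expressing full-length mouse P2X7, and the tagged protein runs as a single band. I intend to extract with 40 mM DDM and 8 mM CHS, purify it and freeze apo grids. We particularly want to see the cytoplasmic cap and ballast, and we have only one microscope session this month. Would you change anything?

Keep your extraction at 40 mM DDM and 8 mM CHS. The case in which I would alter it is human P2X7, which needs more sterol and should get about 17 mM CHS. Otherwise, that ortholog can yield good extracellular and transmembrane density with little to show for the cap or ballast. Yours is the mouse receptor, for which the ordinary amount is sufficient.

On Tuesday, homogenize in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, then add your detergent as planned. Give it 90 minutes of mixing and an hour at 186,000 × g, keeping everything at 4 °C. Run the affinity column in Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Finish on a sizing column in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.

Check the peak fractions on a gel, freeze the best ones, and screen for ice quality and particle distribution ahead of your session, as you normally would.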